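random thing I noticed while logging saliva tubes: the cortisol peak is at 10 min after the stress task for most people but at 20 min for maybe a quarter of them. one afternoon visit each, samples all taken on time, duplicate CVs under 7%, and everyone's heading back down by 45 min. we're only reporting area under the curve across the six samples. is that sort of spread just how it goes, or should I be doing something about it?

That's just how it goes, and you don't need to fix anything. Salivary cortisol usually peaks about 10 to 20 minutes after a stress task ends, and people differ in how quickly they respond and how long they stay stressed. Your sampling also makes the split look sharper than it is, since someone whose true peak is at 15 minutes could land in either group. With punctual samples, good duplicates and everyone declining by 45 minutes, you're capturing the response well.

Area under the curve suits this situation because it's fairly insensitive to which sample is highest. Keep everyone in, and don't realign the curves or split people into early and late groups. There are just three things I'd do when writing up:

1. Use the actual minutes between samples in the trapezoid calculation, since the intervals may be unequal.
2. Say which version you're reporting. Area with respect to ground reflects total output, while area with respect to increase reflects change from baseline and is usually the better match for a question about reactivity. Negative values for the latter are legitimate, so keep them.
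3. If a reviewer asks for peak reactivity, use each person's highest post-task value minus baseline, because a fixed 10-minute sample would underestimate your later responders.

A sentence saying that about three quarters peaked at 10 minutes and the rest at 20 will cover it, and you can carry on logging tubes.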